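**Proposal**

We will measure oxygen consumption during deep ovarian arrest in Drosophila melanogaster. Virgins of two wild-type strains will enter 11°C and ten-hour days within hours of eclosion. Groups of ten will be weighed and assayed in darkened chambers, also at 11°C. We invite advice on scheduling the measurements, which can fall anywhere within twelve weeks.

**Review**

Warming during the assay would be the usual objection, but your chambers match the incubator.

My concern is that a continuing treatment defines the state being measured, since responses often weaken with exposure. An inhibitor of cellular acidification can cut virus yield when newly added yet spare it when present throughout, possibly because cells compensate. If arrest similarly escapes your cold, late readings will attribute the costs of making yolk to dormancy.

Very early readings are also unsuitable. Yolk is present in roughly half at one to two weeks, rarest near three, and present in half again by six to nine without rewarming. Please pilot weeks 0, 1, 2, 3, 4, 6 and 9, scoring four groups of ten for chambers at stage 8 or later, and schedule respirometry at each strain's own minimum.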